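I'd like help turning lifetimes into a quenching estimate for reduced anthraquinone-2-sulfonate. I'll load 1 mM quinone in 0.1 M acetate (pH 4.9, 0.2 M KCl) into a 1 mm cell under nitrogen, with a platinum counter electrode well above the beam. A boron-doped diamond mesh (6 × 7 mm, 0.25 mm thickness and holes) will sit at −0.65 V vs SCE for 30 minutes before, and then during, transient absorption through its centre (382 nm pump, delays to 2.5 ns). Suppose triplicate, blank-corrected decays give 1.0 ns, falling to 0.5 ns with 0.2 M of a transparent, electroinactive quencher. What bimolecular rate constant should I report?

Let's follow the quinone from the solution to the decay. At pH 4.9, −0.65 V is roughly 0.3 V beyond its reduction potential, so the mesh should convert it to the hydroquinone, with little semiquinone remaining. Could starting material survive in the beam? With the mesh centred, we have about 0.4 mm of liquid on each side. Taking a rough diffusion coefficient of 5 × 10⁻⁶ cm²/s, L²/D is about five minutes, comfortably inside our thirty.

Fresh quinone entering from the edges must travel about 3 mm alongside the electrode, so it gets reduced before reaching the centre. Counter-electrode products are farther away, and nitrogen and continued electrolysis limit reoxidation. The 382 nm pump also favours the hydroquinone over the weakly absorbing parent. We would need a substantial oxidised fraction to distort the decay, and that is unlikely here.

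Once excited, our molecule can fluoresce, cross to a triplet or transfer a proton to water or acetate. Those routes are already included in the 1.0 ns lifetime, so they cancel when we subtract rates in the same buffer. The quencher neither absorbs the pump nor gets consumed at the electrode, and purely static quenching would reduce the amplitude without shortening the lifetime.

At 0.2 M, some quenchers start close to an excited molecule, making the earliest decay faster than steady diffusion predicts. That might shift the constant by a few tens of percent relative to dilute solution, which limits the precision we should claim without changing the picture.

We therefore subtract 1 × 10⁹ s⁻¹ from 2 × 10⁹ s⁻¹ and divide by 0.2 M. Report about 5 × 10⁹ M⁻¹ s⁻¹ for dynamic quenching of the excited reduced quinone under these conditions, close to the diffusion limit in water.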